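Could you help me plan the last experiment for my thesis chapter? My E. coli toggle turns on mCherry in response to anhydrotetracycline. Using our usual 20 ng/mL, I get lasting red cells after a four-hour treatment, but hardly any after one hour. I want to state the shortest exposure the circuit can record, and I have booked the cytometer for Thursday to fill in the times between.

Use Thursday to vary concentration too. A dose that works over hours can be far too weak for brief pulses, so your true minimum might be severalfold shorter.

Test 20, 50, 100 and 200 ng/mL for 15, 30, 60 and 240 minutes each. Wash twice, regrow for several doublings and count cells brighter than untreated ones. A pulsed control without the feedback repressor should end up dark. Go higher until switching stops improving or growth slows, then refine the timing. State your minimum alongside dose, fraction switched and time since washout.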